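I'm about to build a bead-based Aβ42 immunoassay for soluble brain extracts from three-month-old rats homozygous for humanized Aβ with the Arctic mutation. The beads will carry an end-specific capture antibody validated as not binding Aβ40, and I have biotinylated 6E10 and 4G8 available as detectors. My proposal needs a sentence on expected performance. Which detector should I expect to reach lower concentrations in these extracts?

Reviewers commonly ask about cross-reaction with Aβ40, but your validated capture antibody answers them. I would pause over something else, which is that the only evident basis for your forecast is a mutation lying under one antibody's footprint. Forecasts of that sort are unreliable. Antibodies sometimes accommodate a replaced residue, and one that loses some affinity can still give the better assay if its background is lower or more of the sample is accessible to it.

In your case the footprint belongs to 4G8, so the expected sentence would promise that 6E10 does better. If you then developed only 6E10, you might leave the stronger option in the freezer and conclude that young rats have too little soluble Aβ42 to measure.

On MSD plates, with young homozygous Arctic mouse brain, the advantage seems to go to 4G8, mutation notwithstanding. I can't give you a margin or a mechanism, and the claim has little data behind it. With another species and another platform, it is only grounds for suspecting the same.

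Write that either detector could prove more sensitive and that you will choose using tissue. Make one pool of rat extract, start it undiluted, and take it through the same dilution steps with each detector. The one to keep is that which gives quantifiable, linear readings furthest along, with satisfactory recovery of added peptide. Don't substitute a comparison of standard curves, which cannot rank performance in brain. Budget for synthetic Arctic Aβ42 as the calibrator too, since the more sensitive detector could still understate the true concentration.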